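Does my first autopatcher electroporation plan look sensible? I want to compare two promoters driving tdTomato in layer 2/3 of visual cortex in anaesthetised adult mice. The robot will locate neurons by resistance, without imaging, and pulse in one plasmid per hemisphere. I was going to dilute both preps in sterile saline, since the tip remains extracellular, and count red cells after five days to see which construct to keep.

A quick run like that would have you blaming both constructs for a failure caused by the saline. In blind electroporation of mouse cortex, saline pipettes detect neurons but fail to label them, and so do ACSF pipettes. You would get convincing contacts and learn nothing about either promoter.

Use potassium gluconate internal solution, which does produce labelled neurons there. The recipe is 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Don't skip the nucleotides or swap the buffer, because which component matters is unsettled. Add Alexa-594 at 250 µg/ml and each plasmid at the same concentration, within 0.1–0.2 µg/µl, then filter at 0.2 µm.

Reasonable starting pulses are negative, 0.5–2 ms long, at 50 Hz for 0.3–2 s, delivering about 1–1.5 µA. Untuned setups give roughly one labelled cell per six penetrations, so allow plenty of sites per construct.

Dilute both preps into one batch of complete internal solution, use identical pulses on both sides, and keep your day-five count.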